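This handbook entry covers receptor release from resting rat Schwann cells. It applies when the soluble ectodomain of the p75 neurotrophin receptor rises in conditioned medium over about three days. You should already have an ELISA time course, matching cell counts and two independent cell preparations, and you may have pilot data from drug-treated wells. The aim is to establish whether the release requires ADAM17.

1. Schedule stable knockdown regardless of pilot results. High, daily doses of GM6001 or BB-94 can leave prolonged basal shedding mostly untouched even when ADAM17 drives it. The evidence comes from another system, so check directly in ours.
2. Introduce two independent lentiviral shRNAs against rat ADAM17, because transient silencing may wear off. Include non-targeting, empty-vector and untransduced cultures.
3. Wait 48 hours, select for 48 hours at a puromycin dose set by kill curve, and rest the cells for 48 hours so that they recover.
4. Collect medium over 72 hours, with blots at both ends to show that depletion lasted.
5. Calculate 1 − (knockdown ÷ non-targeting control) from soluble p75 per cell, using both preparations and at least three biological replicates. Surface staining cannot substitute, since it may stay constant while shedding falls.
6. Compare separate overexpression of TIMP-1, TIMP-2 and TIMP-3 with empty vector, because sensitivity to TIMP-3 alone supports ADAM17. Assay caspase-3, since TIMP-3 can cause apoptosis.
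7. Accept dependence when both shRNAs reduce release. Reject a major role only when strong depletion leaves release unchanged and the confidence interval excludes a meaningful decrease. Record anything else as inconclusive.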